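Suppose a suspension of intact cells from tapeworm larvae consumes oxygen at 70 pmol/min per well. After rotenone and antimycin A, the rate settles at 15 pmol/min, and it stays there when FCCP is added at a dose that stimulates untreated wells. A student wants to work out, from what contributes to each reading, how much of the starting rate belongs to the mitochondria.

Write the starting rate as M + N, its mitochondrial and non-mitochondrial parts. If a fraction f of respiration survives inhibition, the final rate is fM + N. Subtracting gives (1 − f)M, which equals M only when the block is complete.

Intact larval tapeworm cells can show no inhibition at all, an unexplained and thinly documented effect that would make this difference zero. Here, however, the rate falls to a plateau that FCCP cannot raise, so f can be taken as zero. Subtract normally and report 70 − 15 = 55 pmol/min.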